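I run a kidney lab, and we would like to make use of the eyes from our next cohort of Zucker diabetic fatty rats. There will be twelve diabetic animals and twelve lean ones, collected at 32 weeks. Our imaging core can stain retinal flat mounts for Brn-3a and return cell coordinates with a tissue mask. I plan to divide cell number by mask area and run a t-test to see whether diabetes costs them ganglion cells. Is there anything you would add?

I would add a comparison over the same stretch of retina in every animal. Dividing by mask area sounds like a size correction, but ganglion cell density at the rat's retinal edge is only about a third to a sixth of that further in. A mask that lacks the outermost 30% gives a mean almost a fifth higher from the same retina. Because diabetic ZDF mounts are often smaller than lean ones, this could influence your group comparison.

At collection, have the dissector mark the superior pole and preserve as much rim as possible. Ask the core to record that mark and the centre of the optic disc with each scan.

Before testing anything, plot mask area for the two groups, and ask someone unaware of the grouping to follow the ora serrata around each mount. Lost rim is one possible reason for a small mount, but it shouldn't be assumed. If the mounts are complete and alike in size, your original calculation is adequate. If the small ones are complete, smaller eyes or shrinkage are likely, and you should compare total counts or regions scaled to the disc-to-ora distance.

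If the amount of periphery varies, ask the core to do four things.

1. Shift all density maps to a common disc centre and rotate them to the superior mark.
2. Eliminate the relief-cut gaps by dividing the pixels into rings 1 µm wide, listing each ring by angle from superior and skipping empty pixels.
3. Intersect the resulting masks, which typically gives up the outer 30% or so of their combined outline.
4. Average each rat's density within that intersection.

Don't be surprised by a null result, as neither measure separates these groups significantly at 32 weeks, and don't extend it to the periphery you left out. Run your t-test on the intersection values, and print your original whole-mount densities beside them.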